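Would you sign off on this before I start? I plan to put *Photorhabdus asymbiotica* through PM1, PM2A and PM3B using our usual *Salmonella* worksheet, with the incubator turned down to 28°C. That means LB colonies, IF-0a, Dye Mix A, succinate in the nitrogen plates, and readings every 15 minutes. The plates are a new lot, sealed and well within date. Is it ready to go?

Aged plates are what people usually query, and yours are fresh. But you are transferring a recipe between organisms with its supposedly neutral ingredients unchanged. Those ingredients are neutral only for species that tolerate them and can feed on them. For any other, the whole assay can go quiet without a sign that anything is technically wrong.

IF-0a is reported to inhibit both growth and respiration in *Photorhabdus*. The evidence is slim and offers no mechanism, but it includes your species. The tested strains also can't use inorganic nitrogen, as *Salmonella* can. You would risk recording many usable substrates as negative, so the worksheet isn't ready yet.

Cross out IF-0a and write in ammonium-free modified M9 at pH 6.8, keeping the dye at 1×. Simply enriching the old fluid would leave any inhibition in place. Add 0.05% Casamino Acids for PM1 and PM2A, and go no higher without checking the background, since they supply carbon too. For PM3B, replace succinate with 20 mM mannose and leave out the Casamino Acids. Bring the cells to 85% transmittance and dilute them 1:100 in the matching mix. Finally, don't judge PM3B by its ammonia well, but confirm that glutamine or glutamate rises above the no-nitrogen control.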